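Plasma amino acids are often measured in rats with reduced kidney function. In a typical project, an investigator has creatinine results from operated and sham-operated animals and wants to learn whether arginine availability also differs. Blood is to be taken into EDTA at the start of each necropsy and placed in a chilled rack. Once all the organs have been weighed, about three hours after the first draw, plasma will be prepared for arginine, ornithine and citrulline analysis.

The three hours that the first tube spends as whole blood deserve attention before anything else. In mice, about two hours on ice can leave plasma arginine under 20 µM and ornithine over 150 µM, reversing their normal order. The probable cause is arginase, which turns arginine into ornithine and urea. Cold, EDTA and a tidy draw cannot be relied on to stop it. The mouse evidence is preliminary and does not establish that rat blood changes as fast, so the sensible course is to avoid the delay or measure its effect.

Install a centrifuge in the necropsy room and assign a second person to the blood, or space the animals to allow processing. Spin every EDTA tube as soon as it is filled, without waiting for the dissection. Transfer the plasma, quick-freeze it, and keep it at −80°C. Log the interval between drawing and freezing. Since plasma carries arginase too, instruct the analyst to remove proteins promptly after thawing.

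Where waiting cannot be avoided, validate it beforehand. Divide blood from several rats in each group, separate one portion at once, and hold the other for the longest planned interval. The delay is acceptable only if the paired difference is small relative to the kidney effect being sought. Both groups need testing because equal delays need not produce equal errors. Liver injury, for example, raises plasma arginase. Alanine aminotransferase and arginase activity can reveal that risk, but normal results cannot certify a sample.

Examine each animal's results before calculating means. Very low arginine with high ornithine and a largely unchanged total suggests conversion. Calculate arginine/(ornithine + citrulline) as well, using promptly processed rat plasma as the reference.

Results from held blood should not be presented as circulating concentrations without validation. Tubes can change unevenly, which rules out a single correction factor. If the answer matters and the hold cannot be validated, repeat the collection.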